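When engineered yeast fail to destroy a tagged protein on cue, the quick diagnosis is too little of the receptor that sends it for disposal. Yet very strong receptor expression can leave more protein behind than moderate expression does. Possibly the spare receptors occupy the target and the disposal machinery separately, never bringing them together.

Biochemists meet something similar when they use a DNA-bound protein as bait to collect its partners from an extract. More bait can bring a smaller catch, perhaps because some comes loose and holds partners in solution. Both procedures have a best dose, and generosity overshoots it.

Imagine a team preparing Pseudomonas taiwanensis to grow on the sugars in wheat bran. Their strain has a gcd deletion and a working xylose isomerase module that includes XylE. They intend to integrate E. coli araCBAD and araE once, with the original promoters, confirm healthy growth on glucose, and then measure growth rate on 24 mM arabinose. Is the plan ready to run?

It supplies extra machinery before anyone has shown a shortage, and past the optimum, extra machinery costs output. Here the counterpart of the receptor and the bait is the transporter AraE, although the resemblance is only one of pattern. Cultures could pass the glucose test and then stall on arabinose until mutants take over. The team would report a growth rate for a strain it never designed.

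In this host, one copy of araE under its own promoter can be enough to hinder arabinose growth, probably through excessive expression. Receptor and bait must be tuned, but this component can simply be dropped, because arabinose gets in by another, unidentified route.

The team should make araCBAD its main construct. Since not every laboratory sees the same thing, it should test an araE version alongside, following independent clones on both sugars for up to a week and scoring lag and rate separately. If takeoff is late and uneven, it should sequence the cassette from those cultures before boosting anything. Repeated stops or frameshifts in one gene are grounds for rebuilding without it.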